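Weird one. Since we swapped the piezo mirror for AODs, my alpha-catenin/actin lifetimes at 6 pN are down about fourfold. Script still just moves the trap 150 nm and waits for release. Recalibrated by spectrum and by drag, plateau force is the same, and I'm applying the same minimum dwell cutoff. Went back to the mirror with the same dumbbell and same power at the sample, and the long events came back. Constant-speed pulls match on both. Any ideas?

My best bet is that the bond cares how fast the load arrives. A mirror typically takes milliseconds to move, while AODs take microseconds, leaving bead drag to set the rise. That would spare your constant-speed pulls.

Record the mirror's actual trajectory and replay it through the AODs, interleaved with sharp steps on one dumbbell. Count every attempt, including breaks during the rise, to separate these causes:

1. Fast loading catches the bond before it strengthens. Alpha-catenin has weak and strong actin-binding states, and a gentler rise may allow switching. If replay restores long events per attempt, keep the ramp.

2. The mirror filters out weak bonds. They break during its rise but may reach the plateau with AODs, lowering your mean despite the identical cutoff. Long events per attempt would then be unchanged, so fit two populations and compare their lifetimes and weights.

3. The AODs add a force glitch or ripple. If replay doesn't help, inspect both beads at full bandwidth for dropouts or time-sharing oscillations. Use phase-continuous switching or faster sharing, and fall back on the mirror meanwhile.

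If the first holds, sweep rise times from about 0.1 to 100 ms. The crossover estimates how quickly the bond strengthens, which could be a result in itself.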